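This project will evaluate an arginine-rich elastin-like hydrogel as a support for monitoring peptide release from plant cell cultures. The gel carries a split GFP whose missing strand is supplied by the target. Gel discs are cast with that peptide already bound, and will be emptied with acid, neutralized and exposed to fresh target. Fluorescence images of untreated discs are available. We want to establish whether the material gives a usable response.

We will judge responsiveness only after optimizing salt. In ordinary buffer, the cationic gel may capture acidic residues bordering GFP's vacated site, making a sound sensor look dead.

Discs will receive 0.5, 0.75, 1.0, 1.25 or 1.5 M NaCl, maintained through both acid treatment and refolding. Each group will be divided for overnight incubation with or without target, and the highest ratio between these will decide the condition. Uniform darkness will suggest insufficient screening, and uniform brightness will suggest retained peptide. We provisionally expect 1.0–1.25 M, although that range comes from another scaffold.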